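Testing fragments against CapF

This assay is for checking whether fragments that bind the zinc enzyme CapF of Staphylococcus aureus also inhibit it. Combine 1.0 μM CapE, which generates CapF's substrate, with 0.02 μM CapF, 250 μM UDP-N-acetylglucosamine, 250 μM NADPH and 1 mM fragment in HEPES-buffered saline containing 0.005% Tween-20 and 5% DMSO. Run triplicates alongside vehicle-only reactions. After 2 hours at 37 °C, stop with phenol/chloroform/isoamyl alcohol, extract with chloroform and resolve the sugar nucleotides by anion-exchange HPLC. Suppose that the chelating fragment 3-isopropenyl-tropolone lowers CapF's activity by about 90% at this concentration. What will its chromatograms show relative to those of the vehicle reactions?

CapE converts UDP-N-acetylglucosamine into a 4-keto-6-deoxy sugar nucleotide, which CapF epimerises and reduces using NADPH to give UDP-2-acetamido-2,6-dideoxy-L-talose. Slowing CapF therefore leaves more material at the intermediate stage.

A fragment could also lower the final product by inhibiting CapE, but that is unlikely to confuse this result. CapE is a short-chain dehydrogenase/reductase with no catalytic metal for a chelator to target, and it is present in fiftyfold molar excess over CapF, so modest inhibition should have little effect on substrate supply. The separation also distinguishes the two cases directly. Blocking CapE would leave starting material unconsumed and little intermediate, whereas blocking CapF allows the starting material to be used and the intermediate to accumulate.

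Relative to vehicle, the chromatograms will show a much smaller final-product peak and correspondingly more of CapE's keto-sugar products, with UDP-N-acetylglucosamine consumed to a broadly similar extent. If the cofactors are resolved and recovered, there will also be more NADPH and less NADP+. The product peak should be roughly a tenth of the vehicle peak if the vehicle reaction remains approximately linear over the two hours, and a larger fraction if that reaction approaches completion.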